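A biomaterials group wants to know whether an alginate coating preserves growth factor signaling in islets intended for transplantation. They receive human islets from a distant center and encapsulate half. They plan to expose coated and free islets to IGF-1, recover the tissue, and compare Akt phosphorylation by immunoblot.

Begin with what produces the signal. As a rough model, let R = B + L × C, where R is phospho-Akt divided by total Akt, B is baseline, L is receptor activation, and C is coupling through IRS proteins.

The planned comparison assumes that C is substantial. After isolation and shipment, however, it is often small even in non-diabetic tissue, partly owing to chronic mTOR/S6K1 feedback. Then R stays near B in both groups, whatever the coating does. Because L saturates, adding ligand cannot be relied on to compensate.

It follows that C must be raised by restraining mTOR during stimulation. Incubate free islets with 100 ng/mL IGF-1 and MSDC-0160 for 90 minutes at 37°C with serum, trying 10, 20 and 50 µM. Include vehicle and each agent singly. Within each donor, compute F = R(treated)/R(vehicle) for Thr308 and Ser473. Restored coupling predicts that F(combination) exceeds both 1 and F(IGF-1), while phospho/total S6 falls. Only then compare coated islets.

Low coupling is not a universal finding, so test that premise. If F(IGF-1) is reproducibly high, ligand is enough.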